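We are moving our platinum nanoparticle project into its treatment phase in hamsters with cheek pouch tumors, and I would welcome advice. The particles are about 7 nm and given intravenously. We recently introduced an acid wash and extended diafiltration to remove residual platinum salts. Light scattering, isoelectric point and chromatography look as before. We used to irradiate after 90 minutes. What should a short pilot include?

Most people would first confirm good tumor uptake at 90 minutes. That can look reassuring while platinum still circulates through the oral mucosa, risking extra radiation injury. Your cleanup may have depleted the small particles that kidneys clear fastest, a change your three assays can miss.

Build the pilot around clearance. Dose hamsters with either preparation at the treatment level, and collect at least three per group at 60 and 90 minutes, 4 and 24 hours, and a week. Determine platinum in blood, tumor, mucosa, other irradiated tissues, kidney, liver and spleen. Select a delay that combines sustained tumor loading with low blood and mucosal levels, adding intermediate times as needed. Extra hepatic platinum warrants enzymes and histology.

Beforehand, look for a size shift using Taylor dispersion with ICP-MS on both preparations. Gaussian components separate particles from fragments. Their elution time t and variance σ² yield D = r²t/(24σ²) for capillary radius r, and diameter equals kT/(3πηD) for thermal energy kT and viscosity η. This explanation is tentative, particularly for platinum, so run the pilot even if sizes agree.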